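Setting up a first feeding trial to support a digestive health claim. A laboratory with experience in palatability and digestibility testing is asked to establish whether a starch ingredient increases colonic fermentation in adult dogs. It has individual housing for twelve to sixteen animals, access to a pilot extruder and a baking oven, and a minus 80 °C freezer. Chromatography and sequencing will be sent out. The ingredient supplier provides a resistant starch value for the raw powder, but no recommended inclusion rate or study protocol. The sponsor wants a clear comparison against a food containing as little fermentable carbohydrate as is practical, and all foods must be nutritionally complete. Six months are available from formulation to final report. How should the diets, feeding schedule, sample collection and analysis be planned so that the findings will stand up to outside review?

Use a three-diet crossover comparing a low-fermentable control with two doses of the ingredient, since a dose response is persuasive and each dog serves as its own control. Randomize twelve dogs, two to each of the six possible orders, and enroll extras to cover withdrawals.

- Base the complete control on brewers rice or digestible corn starch, highly digestible animal protein, fat, vitamins, minerals and 3 to 4% cellulose. Omit beet pulp, legumes, gums and prebiotics. Replace control starch with the ingredient to give roughly 2.5% and 5% resistant starch in dry matter, checking stool tolerance first.
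- Avoid making the control starch-free with dextrose. That much sugar can cause diarrhea, probably osmotic, with low short-chain fatty acids and high pH that make the ingredient look better than it is. The evidence is mixed, so check stools on whichever control you choose before starting.
- Make pilot batches and assay the finished food, because extrusion can destroy much of the powder's resistant starch. If little survives, try gentler extrusion or baking, provided that suits the intended product. Process all diets alike and assay the control too, since baking can leave starch ungelatinized.
- Feed to maintain weight, with two weeks on the control followed by three 21-day periods, each starting with a four-day transition. Late sampling usually makes separate washouts unnecessary. Exclude treats and dogs recently given antibiotics.
- Collect a stool within 15 minutes of defecation on each of the last three days. Record score and pH, mix, and freeze separate aliquots at minus 80 °C for short-chain fatty acids, ammonia, dry matter and 16S sequencing. Ship coded samples on dry ice and retain backups.
- Prespecify one primary endpoint, such as total fecal short-chain fatty acids, and justify the sample size. Confirm from stool scores, fecal dry matter, intake and weight that every diet was tolerated. Average within each period, then fit diet and period as fixed effects and dog as random. Treat sequencing as exploratory.

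Allow seven weeks for ethical approval and manufacture, eleven for feeding and eight for analysis and reporting, booking the outside laboratories now. If manufacture slips, a two-period crossover of control and high dose still answers the main question.

Word the claim around increased fermentation markers and maintained stool quality, because most short-chain fatty acids are absorbed and fecal levels alone do not establish a health benefit.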